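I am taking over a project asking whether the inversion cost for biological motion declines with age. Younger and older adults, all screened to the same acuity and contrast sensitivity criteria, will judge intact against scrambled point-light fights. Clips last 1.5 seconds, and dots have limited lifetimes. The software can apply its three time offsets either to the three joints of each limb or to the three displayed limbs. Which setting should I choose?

Poorer eyesight in the older group is the standard objection, and the screening answers it.

The two settings perturb the figure by the same total amount, yet leave different things standing. That matters whenever I measure an ability by interfering with it. If the interference strips the same quality from both items in a pair, people may tell them apart as well as before. I need a pair that differs in the very quality being stripped.

Moving entire limbs appeals to me because inversion is supposed to damage whole-body perception. Yet those foils probably continue to look like people, whereas foils with broken limbs leave only the target looking human, a distinction that inversion would reduce. I couldn't have deduced the sizes, but whole-limb shifts give a ratio of about one and within-limb shifts about two. With the whole-limb setting, even my younger group would have almost no cost to lose, and I could miss a real decline.

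I will take the within-limb setting, so that each limb is internally desynchronized. The same three offsets go to every limb, in a newly randomised joint order. Both age groups get identical clip durations and separate upright and inverted staircases. I will divide each person's inverted 75 percent threshold by the upright one, check that the younger adults fall near two, and then compare the ratios between groups.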